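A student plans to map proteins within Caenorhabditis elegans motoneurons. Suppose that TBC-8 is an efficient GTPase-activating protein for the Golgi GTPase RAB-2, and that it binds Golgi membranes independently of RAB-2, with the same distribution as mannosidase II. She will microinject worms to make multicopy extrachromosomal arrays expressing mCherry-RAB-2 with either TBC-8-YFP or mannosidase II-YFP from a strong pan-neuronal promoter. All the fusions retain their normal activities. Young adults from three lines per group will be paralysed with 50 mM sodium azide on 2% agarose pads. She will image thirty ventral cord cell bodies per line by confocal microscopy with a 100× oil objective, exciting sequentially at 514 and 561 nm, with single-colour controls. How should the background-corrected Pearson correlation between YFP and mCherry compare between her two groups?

Since TBC-8 and mannosidase II share a distribution, the two might be expected to correlate equally with RAB-2. If that prediction failed despite clean single-colour controls, the cause would have to be something those controls cannot see, such as one fusion moving the other.

Rab localisation depends on nucleotide state. RAB-2-GTP stays on Golgi membranes, whereas RAB-2-GDP is extracted into the cytosol by GDP dissociation inhibitor. A multicopy array with a strong promoter places a large excess of an efficient GAP exactly where RAB-2 resides, shortening its time on the membrane. TBC-8 stays put because its binding is independent of RAB-2. Mannosidase II has no such effect.

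RAB-2 could remain punctate if its exchange factor kept pace, or if abundant mCherry-RAB-2 saturated the GAP. However, the exchange factor remains at endogenous levels, while TBC-8 is overexpressed alongside its substrate and acts catalytically. Substantial displacement is therefore likely. Azide could also disturb nucleotide cycling, but brief exposure applied to both groups is unlikely to erase that difference.

The Pearson correlation should thus be clearly lower with TBC-8-YFP. Those cells should show YFP puncta against largely diffuse mCherry, while mannosidase II cells should show overlapping puncta. This would reflect GAP activity and would not mean that TBC-8 normally occupies a different compartment. To map the proteins, the student should use a catalytically inactive arginine-finger mutant of TBC-8, which should restore the correlation, or endogenous tags, and compare Golgi-to-cytosol mCherry ratios between groups.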